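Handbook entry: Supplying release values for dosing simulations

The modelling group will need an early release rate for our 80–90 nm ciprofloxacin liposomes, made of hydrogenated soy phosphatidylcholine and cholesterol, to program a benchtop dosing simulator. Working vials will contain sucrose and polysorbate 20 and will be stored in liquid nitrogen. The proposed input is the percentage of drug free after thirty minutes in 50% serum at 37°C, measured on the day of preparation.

Give the modellers separate burst and rate values from thawed vials.

1. Freeze with 4:1 sucrose to lipid by weight and 0.05–0.1% polysorbate 20. Polysorbate 80 is no substitute, since in bench experience it leaves agglomerated lipid.
2. Assay after thawing, because freeze-thaw roughly halves early release and brings out most of the surfactant's burst.
3. Measure the percentage free at zero (R0) and thirty minutes (R30), because R30 alone mixes both effects.
4. Enter R0 as the immediate dose and 100 × (R30 − R0)/(100 − R0) as the thirty-minute release of encapsulated drug.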